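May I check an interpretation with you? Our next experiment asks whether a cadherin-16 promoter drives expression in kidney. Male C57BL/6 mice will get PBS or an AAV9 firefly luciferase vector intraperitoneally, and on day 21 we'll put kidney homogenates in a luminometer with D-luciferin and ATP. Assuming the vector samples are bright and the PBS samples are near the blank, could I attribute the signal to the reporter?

Yes, you could. Kidney from male C57BL/6 mice does cause trouble when the reporter is placental alkaline phosphatase. Its homogenates cleave 4-methylumbelliferyl phosphate without any vector, even after heating and with L-homoarginine present, so that assay calls for vehicle kidneys plus independent confirmation. You are measuring light from firefly luciferase. Whatever cleaves the phosphatase substrate cannot produce that light from D-luciferin, and dark PBS samples are just what you should expect.

Use the standard procedure. Homogenize the kidneys in cold luciferase lysis buffer, clear the lysates by centrifugation, and measure their protein. Do not borrow the 65 °C step, which would inactivate your reporter. Load equal protein, add assay reagent containing D-luciferin, ATP and magnesium, and read every sample with the same delay and integration time. Dilute anything beyond the instrument's linear range. Subtract the blank and give light units per milligram of protein for each mouse, with the PBS group shown for comparison. If the readings fall as you describe, report luciferase expression in kidney.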